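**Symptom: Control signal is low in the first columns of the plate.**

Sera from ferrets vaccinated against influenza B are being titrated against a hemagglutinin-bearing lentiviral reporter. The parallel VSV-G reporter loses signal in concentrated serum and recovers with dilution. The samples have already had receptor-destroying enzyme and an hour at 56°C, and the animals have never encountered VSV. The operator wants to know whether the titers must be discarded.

**Likely cause:** Ferret serum can inhibit VSV-G nonspecifically despite both treatments, so the dip alone does not condemn the samples.

**Action:** Retest immune and pre-immune sera across all dilutions, adding a control bearing RdPro, a modified RD114 envelope. Evidence for RdPro is limited, so confirm that it stays within the scatter of its no-serum wells, without a trend. If it does, and pre-immune serum spares the target, keep the titers and adopt RdPro. If both controls fall, investigate cytotoxicity or general inhibition. Never normalize to the inhibited VSV-G.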